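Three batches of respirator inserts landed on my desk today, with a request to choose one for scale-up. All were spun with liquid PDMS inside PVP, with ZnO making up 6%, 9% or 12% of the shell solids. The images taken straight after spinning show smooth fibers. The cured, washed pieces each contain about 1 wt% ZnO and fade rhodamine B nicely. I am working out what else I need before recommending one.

Images like these arise because the shell holds its shape regardless of the silicone inside. With ZnO in that shell, curing and washing can leave an almost impermeable film that still fades dye, even at this low retention. I need airflow readings and images of the washed pieces.

If they have fused, I will respin without particles, cure at 100 °C for 24 hours and wash three times in ethanol. Afterward I will attach ZnO from isopropanol (0.1–0.35 mg/mL, 4–14% of mat mass) under 365 nm light at 5 mW/cm² for two hours, then rinse, dry and recheck airflow.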